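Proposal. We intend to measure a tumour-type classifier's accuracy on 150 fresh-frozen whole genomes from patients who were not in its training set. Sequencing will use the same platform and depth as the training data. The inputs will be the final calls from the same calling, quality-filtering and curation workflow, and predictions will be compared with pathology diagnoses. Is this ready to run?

Review. Leakage from training would be most reviewers' first objection, but these are different patients.

Feeding fresh data to a model built on cleaned data also made me pause. Errors that the model has never met can mislead it badly when they recur in one context, probably because they bias all samples alike. With unfiltered mutation calls, a single false substitution in repeats can cause most of a collapse in accuracy, and removing it alone can repair most of the loss.

For that to happen, calls that curation would have rejected must reach the classifier. Yours pass through the very workflow that produced the training set, and full filtering is the recommended preparation for real predictions. There is no unfiltered input whose damage needs tracing. Run the evaluation as written, and report accuracy overall and by tumour type.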